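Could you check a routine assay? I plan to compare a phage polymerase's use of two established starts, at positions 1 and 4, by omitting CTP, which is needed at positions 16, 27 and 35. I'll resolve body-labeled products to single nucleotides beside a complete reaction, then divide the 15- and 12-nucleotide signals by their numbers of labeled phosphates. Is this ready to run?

The usual objection, that the longer transcript picks up more label, is answered by your normalization.

You are also letting size stand for identity, which fails when two species have the same size. An opened circular plasmid can hide in a linear plasmid's gel band for just that reason. In omission assays, downstream RNA can slip past the first stop, halt at the next and be mistaken for upstream RNA.

That requires two stops spaced like the two starts. Your starts are three positions apart, while successive stops are eleven and eight apart. The upstream start can give 15, 26 or 34 nucleotides, and the downstream start 12, 23 or 31. None coincide, and your gel separates them all. Length alone will assign these starts, so go ahead with the assay.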